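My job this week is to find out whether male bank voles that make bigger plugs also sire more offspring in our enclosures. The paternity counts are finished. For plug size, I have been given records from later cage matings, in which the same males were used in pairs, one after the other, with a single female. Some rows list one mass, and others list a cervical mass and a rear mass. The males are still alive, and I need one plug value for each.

The paternity model depends on whose material was weighed. A cervical piece can include both males' secretions even when it detaches cleanly, so the rear piece may be just a fraction of the second plug. Using position could make a male look like a poor producer simply because he went second.

I will mark both males' masses as missing in the two-piece rows and state how many I dropped. After at least a week's rest, every male gets a mating with a female of his own. That plug's weight will be my predictor of offspring number.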